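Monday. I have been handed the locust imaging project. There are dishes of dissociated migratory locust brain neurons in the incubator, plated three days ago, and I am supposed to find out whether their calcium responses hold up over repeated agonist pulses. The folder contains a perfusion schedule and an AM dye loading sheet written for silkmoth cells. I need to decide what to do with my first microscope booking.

I am tempted to follow the sheet, but success in silkmoths tells me little. Cultured locust neurons can clear several familiar AM dyes from their cytosol quickly, both into compartments and out into the bath. If my peaks shrank, I might blame receptors when I was simply running out of indicator. Flattening the baseline afterward would not bring it back.

So the first booking goes to a pilot. I will load half the dishes with Cal-520 AM, using 8 µM in L15 plus 10 mM HEPES at pH 7.3, for 90 minutes at 30 °C. The rest get the silkmoth dye. I will watch for puncta and revisit unlit fields to distinguish dye loss from bleaching.

For each dye, some dishes get 5 µM calcimycin at the outset and others at the finish. The ionophore skips the receptors, so desensitization cannot explain a weak late response.

The evidence is only qualitative, and Cal-520's record is in older antennal lobe cultures, so it has to pass too. If neither works after I adjust loading, I will inject dye.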